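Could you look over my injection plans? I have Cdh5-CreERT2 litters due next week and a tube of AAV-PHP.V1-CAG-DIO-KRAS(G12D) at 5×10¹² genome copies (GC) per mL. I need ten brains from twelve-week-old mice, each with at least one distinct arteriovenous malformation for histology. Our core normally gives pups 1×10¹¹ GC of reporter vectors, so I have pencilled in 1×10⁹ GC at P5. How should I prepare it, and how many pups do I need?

Lower that to 3×10⁷ GC. Reporter doses aim for broad coverage, while you need just a couple of initiating events. The mean lesion count is roughly dose/(1.6×10⁷ GC), so your pencilled figure would give around 60 per brain and jeopardise survival. Mine should give about two.

1. Check your lot first at 1×10⁷, 3×10⁷ and 1×10⁸ GC, scoring lesions and twelve-week survival. The formula is based on sparse data, and facilities titre differently.
2. Using PBS with 0.001% Pluronic F-68, dilute the stock 1:50, then 1:10, then mix three parts with seven parts diluent. This makes 3×10⁹ GC/mL.
3. Inject 10 µL retro-orbitally under anaesthesia at P5, and give 100 µg tamoxifen in corn oil subcutaneously at that sitting. Cre-positive controls get empty vector and tamoxifen.
4. Assuming 80% survival and lesions in 85% of brains, enrol 10/(0.8 × 0.85), or 15 Cre-positive pups, plus spares. Revise this after the pilot.
5. Search every brain completely, since lesions can lie anywhere and may span only 300–500 µm.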